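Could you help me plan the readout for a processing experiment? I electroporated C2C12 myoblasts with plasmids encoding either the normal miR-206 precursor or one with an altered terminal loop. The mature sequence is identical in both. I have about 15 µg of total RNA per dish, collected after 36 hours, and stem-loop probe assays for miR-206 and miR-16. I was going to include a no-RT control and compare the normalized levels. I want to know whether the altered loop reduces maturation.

Remove the plasmid before comparing the constructs. It copurifies with RNA, and these probe assays can read precursor DNA as mature miRNA, so even a poorly processed construct could look productive. Your no-RT control could pass regardless, as most of the DNA signal depends on that enzyme.

Take two 5 µg portions per dish. Make each up to 20 µL with 2 µL of 10× buffer, 40 units of RNase inhibitor and water, including 4 units of RNase-free DNase I in just one. After an hour at 37°C, add EDTA to 5 mM, heat for 10 minutes at 75°C, and cool on ice. Remeasure, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.

With ΔCt defined as miR-206 Ct minus miR-16 Ct, 2^(ΔCt treated − ΔCt mock) approximates the overestimate. Few assays have been characterized, so also process each pure plasmid with and without DNase to check detection and removal. Judge maturation from the treated portions, allowing for transfection efficiency.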